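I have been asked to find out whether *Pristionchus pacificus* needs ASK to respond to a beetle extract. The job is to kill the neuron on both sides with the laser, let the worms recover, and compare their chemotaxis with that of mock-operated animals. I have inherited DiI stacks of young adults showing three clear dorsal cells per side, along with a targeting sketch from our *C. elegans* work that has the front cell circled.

The behavioral result depends on which cell I shoot, and that sketch would probably have me kill ADF. The *C. elegans* row runs ASK, ADL, ASI. Here the putative ADF fills and ASI stays dark, so a similar row most likely runs ADF, ASK, ADL. My target is the middle cell.

Before firing, I need a landmark that does not depend on which neighbors take up dye. I will find ADL by its axon, which skips the amphid commissure, meets the nerve ring laterally and forks dorsally and ventrally. DiO should pick out the same rear cell, plus ASJ farther ventrally. ASK should be one cell forward of ADL.

In pilot animals, I will check that my target expresses *Ppa-odr-3*, remembering that the unfilled putative AWA does too. The front cell, which I must spare, should express *Ppa-odr-7* and end in two cilia on a swollen base. If I operate on larvae, I must redo the map at that stage.

I will report the target as putative ASK, since anatomy gives only a provisional homology and leaves function to the assay.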